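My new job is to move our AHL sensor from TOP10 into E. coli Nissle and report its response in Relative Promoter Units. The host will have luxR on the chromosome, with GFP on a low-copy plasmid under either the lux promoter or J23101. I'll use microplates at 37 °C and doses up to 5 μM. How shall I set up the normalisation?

Putting the receptor in the host means my control can hear the signal too. When a control reacts, its reaction gets booked to the test sample with the sign reversed. I remember that knockout B cells can look unusually proliferative partly because they suppress the wild-type cells they're compared with in the same animal.

If J23101 sags under induction, I'll likewise credit Nissle with a stronger sensor than it has.

In TOP10, LuxR plus AHL can repress J23101, even below 1 μM. With another strain and chromosomal luxR, I can only suspect it. Still, I'll divide every dose by one solvent-only J23101 value. As a separate diagnostic, I'll measure J23101 in hosts with and without luxR, each at zero and 5 μM AHL, with PlacIQ alongside. If only J23101 drops, and only with both components, the repression occurs here too. If both promoters drop, I'll look for a global effect.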